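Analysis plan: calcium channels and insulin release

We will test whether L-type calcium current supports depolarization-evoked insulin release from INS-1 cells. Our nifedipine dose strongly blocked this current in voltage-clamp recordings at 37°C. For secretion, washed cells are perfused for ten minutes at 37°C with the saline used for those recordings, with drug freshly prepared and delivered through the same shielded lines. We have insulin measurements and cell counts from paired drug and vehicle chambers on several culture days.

The analysis will treat the recorded block as applying to the secretion chambers. That assumption would need testing if the dose had been chosen in saline and then used in culture medium, where a blocker can lose much of its effect within minutes, even without serum. Here, recording and secretion share their solution, temperature and delivery, and perfusion continually renews the drug. No further calibration is needed.

We will divide the insulin collected from each chamber by its cell count. For each culture day, we will calculate the natural logarithm of the ratio of drug to vehicle release. Culture day is the unit of replication, so duplicate chambers will be averaged first. We will compute the mean log ratio and its 95% confidence interval from the t distribution, then convert these to percentage inhibition as 100 × (1 − exp(log ratio)).

Reduced release will support a contribution from L-type current, subject to confirmation with a second blocker. A narrow interval around zero inhibition will count against a substantial contribution under these conditions.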